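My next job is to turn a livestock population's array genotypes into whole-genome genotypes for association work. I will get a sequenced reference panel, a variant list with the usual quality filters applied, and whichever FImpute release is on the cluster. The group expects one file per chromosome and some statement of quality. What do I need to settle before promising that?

I need to allow for FImpute losing a whole chromosome to one short segment, filters notwithstanding. If these are high-density sheep data on OAR 3.1, in version 2.2 with no pedigree, I'll omit 70–74 Mb of chromosome 10, which gets it through. For anything else, I'll start with complete chromosomes.

Should one abort, I'll choose a candidate block, perhaps one that Minimac3 handles badly, and make two reruns. One will lack that block, and the other will lack the same number of variants elsewhere. If only the first finishes, the candidate stays out. If both finish or both fail, I'll turn to memory, the input files and other regions.

A single quality figure would conceal local failures. I'll rotate through five subsets of the sequenced animals, taking each out of the reference and imputing it from array sites alone. Then I'll average the correlations with the true genotypes at non-array sites, megabase by megabase.

Only segments that stop a run will be withheld and listed as unimputed. Unusually weak windows, below 0.7 or so, will go out with warnings.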